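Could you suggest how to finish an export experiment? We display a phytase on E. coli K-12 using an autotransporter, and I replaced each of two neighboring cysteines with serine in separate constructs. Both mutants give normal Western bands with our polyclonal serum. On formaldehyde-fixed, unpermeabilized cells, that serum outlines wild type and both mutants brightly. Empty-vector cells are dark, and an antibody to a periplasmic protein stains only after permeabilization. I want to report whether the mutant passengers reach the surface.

Most people would first read export straight from the intact-cell images, and here that is the right thing to do.

That reading becomes unsafe when a mutant blots normally but fails to stain. A single substitution, including one in a cysteine pair, can apparently change a passenger's conformation so that even a polyclonal serum misses it on the surface. How often this happens is unknown, and such a mutant needs protease shaving or a separate tag before anyone calls it export-defective. Both of your mutants stain brightly, however, so their epitopes are plainly accessible. Proceed as usual.

1. Grow wild type, both mutants and the empty-vector control in the same strain, with identical induction. Use independent cultures to confirm that the pattern repeats.
2. Fix and stain them together, keeping antibody concentrations and washes the same.
3. Keep the periplasmic control for each construct. Its staining only after permeabilization shows that antibodies cannot enter your intact cells.
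4. Photograph several fields per sample at one nonsaturating exposure. Choose the fields in phase contrast so that brightness does not influence your selection.
5. Set background from the empty-vector cells, and record the fraction of cells with outlines above it.
6. Present representative images beside the Western, which shows that full-length protein is made.

You can then report that both mutant passengers reach the surface, and that neither cysteine is individually required for export under these conditions. Avoid turning small brightness differences into exact export efficiencies, since fluorescence also depends on how well the antibodies bind. If you want to claim that the phytase still works, measure its activity separately.

There is no need to build tagged constructs or set up protease digestions for this question. Specific staining of demonstrably intact cells is good evidence of export.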